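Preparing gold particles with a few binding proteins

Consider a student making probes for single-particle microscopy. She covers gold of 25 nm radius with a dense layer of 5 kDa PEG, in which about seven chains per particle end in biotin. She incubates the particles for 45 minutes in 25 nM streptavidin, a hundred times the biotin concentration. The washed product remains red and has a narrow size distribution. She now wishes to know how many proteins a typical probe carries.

The loading of such a batch is set by how often protein meets an exposed biotin during incubation. Even narrowly distributed PEG contains chains of different lengths, and a small end group is readily covered by neighbours of the same nominal size. This burial is the likely reason that association can slow from 10⁷ M⁻¹s⁻¹ in solution to roughly 10²–10³ in the brush.

Assuming saturation can therefore overstate loading tenfold or more. Occupancy is f = 1 − exp(−kCt), where k is the association constant, C the absolute protein concentration and t the time. The student can expect at most about 7% occupancy, with most particles carrying nothing. Neither colour nor size would reveal this.

A dependable preparation proceeds as follows.

1. Shorten the background to 3 kDa while keeping biotin on 5 kDa chains. This is the most valuable step. Where equal lengths are unavoidable, begin with micromolar protein.

2. Introduce the particles gradually into stirred streptavidin at 25, 250 and 2,500 nM. With this order of addition, the concentration can be chosen for loading with little risk of aggregation.

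3. Wash every batch, including the original, and bring all to the same particle concentration.

4. Measure initial capture rates on a biotin-coated surface and deduct a blocked control. Verify that capture is much slower than transport to the surface, which would otherwise conceal differences.

5. Take the plateau rate of the short-background particles as the saturated reference.

6. Calculate mean loading as m = N × (rate/reference rate), where the saturated loading N is at most seven. The empty fraction is exp(−m). With N = 7, one tenth of the reference rate means that about half are empty.

7. Incubate weak batches for longer. Continued improvement indicates slow binding rather than permanently inaccessible sites.

The calculation assumes that capture rises linearly with protein count. The supporting evidence is narrow, so other sizes, proteins and coupling chemistries need their own titration. Short or sparse coatings and abundant ligands may show much less hindrance.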